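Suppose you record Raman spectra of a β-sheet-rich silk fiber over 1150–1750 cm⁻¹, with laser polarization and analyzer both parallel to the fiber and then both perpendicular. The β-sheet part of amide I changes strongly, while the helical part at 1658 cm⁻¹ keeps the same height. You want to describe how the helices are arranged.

**1. Does the unchanged height show that the helices are random?**

No. Opposing contributions or particular tilt angles also give equal heights. In recluse spider ribbon silk, this band is unpolarized while other helix-associated bands are polarized along the fiber. Other silks may differ, so check yours.

**2. What else should you measure?**

Fit both spectra with shared peak positions, widths and shapes. From the heights, calculate P = (I∥ − I⊥)/(I∥ + I⊥) at 1658, 1266 and 1416 cm⁻¹. Repeat on several fibers, varying the number and widths of neighboring peaks. Polarization that depends on those choices is inconclusive. Never rely on 1241 cm⁻¹ alone, since it is also assigned to β-sheet.

**3. What can you then conclude?**

Polarization in the extra bands could mean that aligned α- and 3₁-helices cancel in amide I, or that those bands pick up intensity from aligned sheets, turns or side chains. If they stay polarized, therefore, report helix orientation as unresolved. Report no detectable helix alignment only if all three values are near zero.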